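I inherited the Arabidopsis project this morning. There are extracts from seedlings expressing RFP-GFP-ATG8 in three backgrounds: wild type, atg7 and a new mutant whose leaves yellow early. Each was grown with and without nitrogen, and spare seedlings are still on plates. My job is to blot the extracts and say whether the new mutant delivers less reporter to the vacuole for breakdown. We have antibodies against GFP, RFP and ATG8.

My instinct is to measure free GFP, but that habit comes from reporters with a single tag. This one could lose ATG8 and leave RFP and GFP attached to each other. In Dictyostelium given NH4Cl, that pair can be the autophagy-dependent product, with no free GFP detectable. If my seedlings do likewise and I dismiss the pair as an intermediate, every genotype will score near zero and I will miss any defect.

That precedent covers just one construct and treatment, and a plant vacuole may well release free GFP. I need the controls to decide.

1. I will work out the sizes from our plasmid map, linkers included. They should be around 70 kDa for the intact fusion, 54 kDa for RFP-GFP and 27 kDa for GFP.
2. I will run all three genotypes, fed and starved, and leave the membrane uncut between 20 and 100 kDa.
3. I will identify the bands by antibody. The intact fusion should bind all three, the pair should bind anti-GFP and anti-RFP, and free GFP should bind only anti-GFP.
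4. I will compare starved wild type with starved atg7, which is the decisive step. A fragment counts as product only if its share of the signal falls in atg7. I will apply that test at both 54 and 27 kDa.
5. I will subtract background from the anti-GFP bands and calculate product / (product + intact fusion), summing the fragments if both qualify. If neither does, I cannot use this blot to judge the mutant.
6. I will compare genotypes within each nitrogen condition, treating the number as a relative index.
7. I will image the spare seedlings to see whether red-only vacuolar signal changes in the same direction.

If the new mutant falls below wild type by both measures, I can report evidence of impaired autophagy.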